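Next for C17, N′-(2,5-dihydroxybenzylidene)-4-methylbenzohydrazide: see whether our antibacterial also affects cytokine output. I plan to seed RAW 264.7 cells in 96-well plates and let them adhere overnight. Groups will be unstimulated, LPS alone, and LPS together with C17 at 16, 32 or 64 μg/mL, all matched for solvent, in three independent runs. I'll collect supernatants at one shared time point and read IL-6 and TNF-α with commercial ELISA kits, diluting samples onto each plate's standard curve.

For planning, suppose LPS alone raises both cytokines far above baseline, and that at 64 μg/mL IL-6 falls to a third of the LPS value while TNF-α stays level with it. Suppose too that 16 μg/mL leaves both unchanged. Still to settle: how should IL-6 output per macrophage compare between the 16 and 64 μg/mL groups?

Let's imagine we report less IL-6 per macrophage and turn out to be wrong, despite good solvent controls and standard curves. The weak step would be going from cytokine per well to cytokine per cell, because we never counted the surviving cells. That deserves thought here: 64 μg/mL is about 240 μM, and C17 has an oxidisable hydroquinone ring and a metal-binding hydrazone.

How much damage would we need? Cell loss alone would have to remove about two thirds of the producing cells. If that happened early, TNF-α from the same wells should fall too, unless each survivor happened to triple its output. Yet TNF-α is unchanged, and dilution onto the standard curve means assay saturation isn't hiding a drop. Early killing, a general shutdown of secretion and neutralisation of LPS all fit poorly. Slower growth is also unlikely to give a threefold gap, since LPS itself restrains proliferation.

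We are left with timing. TNF-α accumulates earlier than IL-6, so delayed injury could cut IL-6 preferentially, especially with an overnight collection. To explain the whole effect, though, C17 would have to spare essentially all TNF-α production and then remove most cells during the overlapping period of IL-6 release. That is possible, but it needs a fairly particular time course. Living macrophages can readily lower IL-6 alone, because its induction needs additional transcriptional steps.

So we should expect IL-6 output per macrophage at 64 μg/mL to be roughly a third of that at 16 μg/mL, which stays at the LPS-only level. That estimate uses unchanged TNF-α as indirect evidence of similar numbers of working cells. A live-cell count at harvest would give us the denominator directly, and suits C17 better than MTT, which a hydroquinone can reduce by itself.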